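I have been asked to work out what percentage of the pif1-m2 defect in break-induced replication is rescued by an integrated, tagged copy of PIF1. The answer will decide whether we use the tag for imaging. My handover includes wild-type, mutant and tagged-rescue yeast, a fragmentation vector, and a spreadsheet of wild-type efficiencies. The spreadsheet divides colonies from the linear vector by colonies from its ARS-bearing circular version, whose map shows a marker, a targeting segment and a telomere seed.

That seed is still present in the circle I am supposed to divide by. In pif1-m2, such a plasmid can give no transformants even though it has no break. My mutant baseline could then be undefined, or inflated if a few colonies grow. The tagged protein might also restore transformation by the circle, mixing two effects in my rescue estimate.

I will use a CEN/ARS plasmid with the same marker and no telomeric DNA for all three strains. Each preparation gets 100 ng of it in one tube and 100 ng of linear vector in another. Efficiency, E, is linear colonies over control colonies, each corrected for the fraction plated.

Percent rescue is then 100 × (E of rescue − E of mutant) / (E of wild type − E of mutant), from at least three independent experiments. The spreadsheet cannot supply the wild-type term, because another control sets another scale. I must measure it afresh.

The evidence concerns only one vector in S288C, so I will pilot both circles in my strains.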